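A pool can shrink while its inflow grows, provided that it drains faster still. Take LC3, a marker that cellular recycling both makes and destroys. In cells already recycling briskly, a drug that stimulates the process can lower the marker, so an active batch looks dead.

Or take ParB, a bacterial protein that closes like a clamp to load onto DNA. Cells show hardly any closed clamps despite plentiful loading, probably because the clamps quickly reopen. Both measurements leave out a competing rate.

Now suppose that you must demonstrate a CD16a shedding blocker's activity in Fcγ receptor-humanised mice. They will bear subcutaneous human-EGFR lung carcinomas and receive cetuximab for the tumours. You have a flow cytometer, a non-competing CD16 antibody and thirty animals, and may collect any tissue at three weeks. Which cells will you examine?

Wherever you look, you'll be judging one rate from a pool, and the other rates can overturn your verdict. CD16a corresponds to LC3 or the closed clamp, and internalisation offers a second drain. In the tempting tissue, the tumour, NK cells and macrophages can carry less CD16a under effective combination treatment, probably because more than shedding changes there. You would condemn a good blocker.

Experience with this model tells us to choose blood NK cells. Assign ten mice each to isotype, cetuximab and the combination, bleed on day 21, and gate NK cells without using CD16. First establish that cetuximab lowers their CD16a-positive percentage, then show that the blocker prevents the fall.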